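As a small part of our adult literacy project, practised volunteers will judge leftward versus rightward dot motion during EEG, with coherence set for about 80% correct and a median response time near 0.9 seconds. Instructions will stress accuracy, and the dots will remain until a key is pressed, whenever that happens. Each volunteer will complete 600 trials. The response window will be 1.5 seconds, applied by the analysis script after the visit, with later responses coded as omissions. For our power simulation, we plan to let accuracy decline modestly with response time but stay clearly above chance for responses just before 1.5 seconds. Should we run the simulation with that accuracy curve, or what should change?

Your curve would be wrong if responses just before 1.5 seconds were mostly guesses, so it is worth asking what could put guesses there. The strongest candidate is deadline pressure, where people press a key because time is running out. Your volunteers will never encounter that deadline, though. The script applies it after the visit, the task waits for their answer, and the instructions stress accuracy. For them, nothing distinguishes 1.4 seconds from 1.6.

Late responses could also approach chance if the evidence had disappeared and people were relying on a fading memory. Here the dots remain until the key press, so a slow decision is still informed by the stimulus. Attention lapses over 600 trials may add some poor responses, but a practised volunteer whose attention returns can still look at the dots before answering. There is little reason for such guesses to dominate that part of the distribution.

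The opposite possibility is that accuracy does not decline at all. Accumulating evidence of constant quality to a fixed threshold gives about the same accuracy for fast and slow decisions. In practice, evidence quality varies between trials, and weaker trials tend to be both slower and less accurate. Together with mild self-imposed urgency, this favours the modest decline you propose. With 80% correct overall and a median near 0.9 seconds, 1.5 seconds lies within the ordinary slow tail, where decisions should still carry useful information.

Coding later responses as omissions will reduce the number of answered trials, but it cannot alter the accuracy of responses made before the cutoff.

Run the simulation with the accuracy curve you have planned. I am confident that a modest decline, staying clearly above chance just before 1.5 seconds, is a reasonable assumption for this design.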